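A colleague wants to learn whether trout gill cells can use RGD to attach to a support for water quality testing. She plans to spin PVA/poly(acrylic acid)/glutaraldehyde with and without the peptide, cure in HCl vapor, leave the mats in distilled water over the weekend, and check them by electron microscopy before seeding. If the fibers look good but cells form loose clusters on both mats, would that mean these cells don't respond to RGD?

No, because the cells might encounter very little RGD. Peptide blended into this formulation escapes gradually over a day in water, and the fibers keep their appearance as it goes. Good micrographs cannot show that the two mats still differ in peptide content.

Add a set of both mats whose first soak after curing is 12 hours in 1 M NaOH at room temperature. This treatment retains the peptide, though the chemistry behind it is unknown. Give the water set 12 hours too, and wash everything with medium to the same normal pH. Allow a few hours for attachment, shake at 50 rpm for 10 minutes, and count the cells left. Without shaking, loosely settled cells can mask a difference.

The adhesion benefit is known for several cell types, and this comparison will show whether it extends to her gill cells. Improvement confined to NaOH-treated RGD mats means they do respond, while equal improvement on treated plain mats points to a surface change. She should run all four groups before ruling out RGD.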